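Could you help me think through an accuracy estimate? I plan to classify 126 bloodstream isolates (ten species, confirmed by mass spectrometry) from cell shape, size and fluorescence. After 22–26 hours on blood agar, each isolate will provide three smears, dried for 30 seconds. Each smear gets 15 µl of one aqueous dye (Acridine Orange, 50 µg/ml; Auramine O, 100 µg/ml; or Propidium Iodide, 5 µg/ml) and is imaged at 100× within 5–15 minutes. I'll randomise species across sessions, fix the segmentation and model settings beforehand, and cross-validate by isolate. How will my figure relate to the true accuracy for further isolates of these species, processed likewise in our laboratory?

The thing to check is whether a held-out isolate in your cross-validation differs in any systematic way from a future isolate arriving at your bench.

The dyes could alter apparent size and shape. Acridine Orange emphasises nucleic acids, bright fluorescence can broaden outlines, and Propidium Iodide favours cells whose membranes were damaged, including during drying. These effects could be appreciable for something a micrometre wide, and would matter if you were reporting true dimensions or applying the model to unstained cells. Here, however, training, test and future isolates all get the same three stains. Any distortion may help or hurt classification, but that effect is already included in the accuracy you measure. The same holds for drift within your 5–15 minute window, and randomising species across sessions keeps lamp or dye batch differences from becoming species labels.

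Relatedness between isolates could also flatter the result. Keeping all three smears and their cells in one fold removes the main leak. Repeat cultures from one patient or an outbreak clone could still straddle folds, but they would need to be a sizeable part of the collection, and absent from future intake, to shift the figure much. Nothing you describe suggests that.

Your figure should therefore be an approximately unbiased estimate of accuracy for further isolates of these ten species, in similar proportions and processed likewise in your laboratory. If anything, it will be slightly pessimistic, because each fold trains on fewer isolates than the final model. Its precision is set by the 126 isolates, however many cells you image, so at 80–90% accuracy expect a 95% interval of roughly five to seven percentage points either way. Figures for individual species, resting on about a dozen isolates each, will be much looser.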